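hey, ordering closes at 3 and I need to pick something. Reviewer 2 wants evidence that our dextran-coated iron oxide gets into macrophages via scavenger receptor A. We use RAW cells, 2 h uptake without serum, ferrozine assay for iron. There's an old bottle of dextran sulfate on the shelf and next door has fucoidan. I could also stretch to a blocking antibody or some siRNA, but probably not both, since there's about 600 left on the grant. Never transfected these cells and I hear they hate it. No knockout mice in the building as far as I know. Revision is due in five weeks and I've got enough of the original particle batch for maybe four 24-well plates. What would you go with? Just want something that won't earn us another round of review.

Order the blocking antibody, anti-mouse SR-A (CD204) clone 2F8, plus its rat IgG2b isotype control, both azide-free and low endotoxin if possible. Borrow the fucoidan too. Polyanions hit several receptors, so they won't satisfy the reviewer alone, and optimising siRNA could eat your five weeks.

Preincubate for 30 minutes and keep the blockers in for your usual 2 h uptake. Run triplicates of cells alone, particles alone, 2F8 at 10 and 20 µg/mL, isotype at 20 µg/mL, and fucoidan, dextran sulfate and chondroitin sulfate at 100 µg/mL each. Chondroitin sulfate is the standard non-blocking control and is cheap, so add it today. That fills one plate, giving you three independent runs and a spare.

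Use about 250 µL per well, so 100 µg of antibody just covers four plates. Normalise iron to protein, and check in your old data that a 70% drop would still be measurable by ferrozine. Before spending particles, confirm by flow that 2F8 stains your cells, using a borrowed anti-rat secondary.

Partial inhibition is a normal result, so write that SR-A contributes to uptake. If the polyanions block but 2F8 doesn't, soften the claim to scavenger receptors generally. Use the spare plate for a 4 °C comparison, since ferrozine also counts surface-bound iron.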